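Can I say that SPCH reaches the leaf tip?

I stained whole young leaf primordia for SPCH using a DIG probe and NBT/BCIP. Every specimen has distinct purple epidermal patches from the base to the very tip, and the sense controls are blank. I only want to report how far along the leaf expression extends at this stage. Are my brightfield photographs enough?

Best answer: Yes, they are. Colour development causes trouble when you place a boundary where staining fades, because isolated expressing cells may go undetected beyond it. That situation calls for tyramide fluorescence and confocal imaging. Your specific signal already reaches the tip, however, so there is no remaining tissue into which greater sensitivity could extend the domain. Show the antisense and sense photographs together, give the primordium lengths, and report that expression spans the length of the leaf at this stage.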